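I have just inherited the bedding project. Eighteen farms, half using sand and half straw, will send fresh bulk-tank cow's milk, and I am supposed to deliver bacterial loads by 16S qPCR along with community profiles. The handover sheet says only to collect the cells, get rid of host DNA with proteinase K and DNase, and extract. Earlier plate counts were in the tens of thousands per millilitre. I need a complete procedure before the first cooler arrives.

My instinct is to spin first, but that would pack the cells into a casein clot. Could I just give the pellet a quick dose of EDTA? Having enough chelator does not make the orders equivalent. I should expect that shortcut to cost close to two cycles. Since the signal ratio is (1 + E)^ΔCt, that means three- to fourfold at an efficiency E near 1. Casein probably obstructs proteinase K, although whether recovery or amplification suffers is unsettled.

So I will begin by combining 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE. Only then will I spin, for 20 minutes at 13,000 × g and 4 °C, checking that no clot forms. After removing the fat, I will resuspend in the last 1 mL of supernatant, spin for one minute at 16,000 × g, and retain the pellet in 100 µL.

For depletion, I will add 880 µL quarter-strength Ringer's and 20 µL of 20 mg/mL proteinase K, hold at 55 °C for 30 minutes, and spin for five minutes at 5,000 × g. The drained pellet gets 10 U DNase I in 100 µL magnesium-containing buffer at 37 °C for 20 minutes, followed by 85 °C for 10 minutes.

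Lysis takes 30 minutes with lysozyme and mutanolysin, another 30 with proteinase K, and bead-beating before the column. Libraries get about 20 first-step and 10 barcoding cycles. I will pool weak reactions, since extra cycles distort abundances.

Losing around nine-tenths of total DNA is expected, so my test is 16S signal against blanks. The case for early EDTA is thin, and its effect on profiles is unknown. I will check both orders on replicate aliquots of one tank's milk, diluting templates to reveal inhibition. After that the order stays fixed, or I could manufacture a bedding effect.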